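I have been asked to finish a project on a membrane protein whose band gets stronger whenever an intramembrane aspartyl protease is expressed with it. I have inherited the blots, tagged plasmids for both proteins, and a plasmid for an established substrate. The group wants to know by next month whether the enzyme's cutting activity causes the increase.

The standard move would be to mutate a catalytic aspartate and see whether the increase disappears, but that could mislead me. The aspartates may also help hold and shelter a protein that is never cut. Mutating the second one would repeat the ambiguity, even with perfect expression and localization.

I therefore need an inactive enzyme with both aspartates intact. I will try several PAL-motif substitutions and keep one that expresses and localizes normally but leaves our established substrate uncut. It will run beside vector, wild type, both aspartate mutants, and an active mutant altered near an aspartate.

From normalized levels I will calculate R = (mutant − vector)/(wild type − vector), with an interval across replicates. I will also measure binding by co-immunoprecipitation, corrected for target recovery.

An R near one for any inactive mutant means cutting is dispensable. If all lose the effect but still bind, I will favor proteolysis. If binding goes too, I cannot decide. The precedent for protective binding is a single protein pair, so my own controls must settle this.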